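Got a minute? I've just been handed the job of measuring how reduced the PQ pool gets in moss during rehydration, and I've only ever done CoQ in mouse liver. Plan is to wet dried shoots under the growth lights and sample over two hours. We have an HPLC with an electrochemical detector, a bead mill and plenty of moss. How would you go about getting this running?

Start from your CoQ method, which should transfer well. Try C18 with methanol/ethanol around 80:20 and your usual electrolyte at 1 mL/min, with upstream reduction and oxidative detection if your cells allow. Get a PQ-9 standard, reduce some with borohydride, and optimize the potentials with both forms.

Get extraction working first. Freeze 20 to 30 mg portions (dry weight) in liquid nitrogen, mill frozen, and extract twice with 1 mL cold ethyl acetate. Spin, dilute into ethanol and inject promptly from cold, sealed vials. Aim for 90% recovery of a quinol spike added before milling, in both dry and wet moss.

Weigh portions before wetting, then sample dry and at 1, 5, 15, 30, 60 and 120 minutes, with four independent replicates. Blot and freeze under the growth lights, because even seconds of shade shift the pool. Small mesh baskets make this much easier.

Report quinol as a fraction of total PQ. Some sits outside the thylakoids, so estimating the photoactive pool needs oxidized (far-red) and reduced (strong light plus DBMIB) references. These may fail in barely rehydrated shoots, where I'd stick to the whole-tissue ratio.

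Follow Fv/Fm in parallel to track PSII recovery, and add a dark rehydration to see how much reduction needs light. Pilot just dry, 5 and 60 minutes first.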